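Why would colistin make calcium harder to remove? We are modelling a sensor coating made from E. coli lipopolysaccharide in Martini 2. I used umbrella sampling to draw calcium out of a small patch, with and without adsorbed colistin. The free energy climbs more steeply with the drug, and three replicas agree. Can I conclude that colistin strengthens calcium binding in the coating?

What stands out is calcium-depleted lipopolysaccharide in Martini 2, whose sugars, ions and water can freeze. Colistin triggers this at milder depletion, possibly reversing its apparent effect, and your replicas might all have frozen.

In each window, map time-averaged calcium, core sugar and headgroup water densities over equal durations, and measure phosphate root mean square fluctuations. Sharp spots and reduced motion, relative to the unbiased drug-free coating, indicate freezing. Compare only ranges where both systems remain mobile. This is a suspected artifact, so confirm the direction atomistically.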